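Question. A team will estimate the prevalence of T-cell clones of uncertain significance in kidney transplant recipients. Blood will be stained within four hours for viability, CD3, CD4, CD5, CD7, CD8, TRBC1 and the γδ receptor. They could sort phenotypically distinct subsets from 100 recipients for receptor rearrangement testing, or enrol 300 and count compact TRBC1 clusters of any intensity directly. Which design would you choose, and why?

Model answer. Antibody sticking to dead cells is the familiar concern, but fresh blood and a viability stain deal with that.

More important is that the larger design treats any tight signal as an identity, while detecting only one of two possible types. A faint reading cannot say which type is present, and cells chosen for similar readings will necessarily resemble each other. Enrolling more people does nothing to reduce such an error.

The types here are TRBC1 and TRBC2. For reasons not established, staining TRBC1 alone often produces dim clusters in benign samples. Counting them would inflate the prevalence, and the excess might be wrongly attributed to transplantation.

I would choose the smaller design, because the term "clone of uncertain significance" requires demonstrated clonality, which a dim cluster does not supply. The team should exclude γδ cells, define subsets on markers such as CD5, CD7 and CD8, and test those. To screen more people, they could add TRBC2 to the tube, collect at least 200 events per gate, and require over 85% of one isoform. Any dim subset assessed by neither method should be tabulated separately as indeterminate, since it could still contain a clone.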